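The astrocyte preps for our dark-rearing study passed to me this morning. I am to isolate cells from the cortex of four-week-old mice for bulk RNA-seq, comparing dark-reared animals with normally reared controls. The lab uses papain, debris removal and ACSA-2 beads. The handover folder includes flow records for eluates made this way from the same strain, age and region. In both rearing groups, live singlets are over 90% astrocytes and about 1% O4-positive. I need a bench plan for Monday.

My first thought is whether this calls for an anti-O4 depletion ahead of the selection. That step matters when oligodendrocyte-lineage cells come through with the astrocytes, probably by carrying the same antigen. In juvenile forebrain they can reach about a third of the eluate and distort a group comparison.

Our records settle it, however. O4-positive cells are around 1% in both groups, with this protocol and matching tissue. That is already below what I would accept after depleting. An added column would cost time and cells with almost nothing to remove, so I will run the lab's procedure unchanged.

1. I will chill PBS with 0.5% BSA and confirm the kit volumes for up to ten million cells. Bead and blocking incubations will be at 2–8°C, and pelleting spins will be 300 × g for 10 minutes.
2. I will pool cortices for each replicate, dissociate them with papain, and clear the debris and red cells as usual.
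3. I will block Fc receptors for 10 minutes, then incubate for 15 minutes with 10 µL of ACSA-2 beads in a final 100 µL.
4. After washing and spinning, I will take up the pellet in 500 µL and apply it to a rinsed MS column on the magnet.
5. I will wash three times with 500 µL, lift the column off and elute in 1 mL, then repeat the separation on a new column.
6. I will set a little aside for our normal ACSA-2, O4 and viability panel, and pellet and lyse the remainder.

Both rearing groups will go into each day's batch. If myelin or microglial genes turn up among the hits, I will want in situ evidence before calling them astrocytic, as with any bead prep. Monday's work needs no new reagents.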